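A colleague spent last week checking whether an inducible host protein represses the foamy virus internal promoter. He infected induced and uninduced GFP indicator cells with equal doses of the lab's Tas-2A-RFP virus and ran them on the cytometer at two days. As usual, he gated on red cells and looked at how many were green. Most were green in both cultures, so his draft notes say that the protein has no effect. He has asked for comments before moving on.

This gate cannot support that conclusion. RFP is made together with Tas, so repressed infections vanish from the red population while those remaining still turn green. He should compare RFP titers, where inhibition would appear with this construct.

He should then repeat with constitutively driven RFP, reporting both titer and green share. Only about a tenth of red cells may be green even without induction, a tentative figure to check in a pilot. For each condition, collecting 400/(red fraction × green share) cells will give roughly 5% relative counting error.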